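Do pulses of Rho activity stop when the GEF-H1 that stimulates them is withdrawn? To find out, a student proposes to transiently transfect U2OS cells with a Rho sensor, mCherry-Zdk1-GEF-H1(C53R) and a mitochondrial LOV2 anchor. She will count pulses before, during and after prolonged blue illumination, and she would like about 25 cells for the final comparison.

Ending the illumination does not necessarily withdraw GEF-H1. Where it remains cytosolic, continued pulsing cannot show whether Rho activity sustains itself.

Use NTOM20-CCL-moxBFP-CCL-LOV2, as unsystematic observations point to aggregation and poor recapture with plain TOM20-LOV2. One workable schedule is 30 minutes at about 427 nm and 3 μW, three downward steps over 10 minutes, and about 33 minutes of darkness. Follow mCherry by epifluorescence, avoiding the nucleus and dense mitochondria. Before counting any pulses, identify the cells whose cytosolic signal rises and then declines toward baseline as mitochondrial fluorescence is restored.

Are this anchor and schedule sure to bring the cargo back? No. About half of cells still fail to recapture it, the anchor's margin over the plain version is undetermined, and stepwise dimming has not been shown to help. It is the check on each cell that makes the conclusion safe.

The student should therefore image about 50 cells, report how many fail, and test whether pulsing subsides only in those with confirmed return.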